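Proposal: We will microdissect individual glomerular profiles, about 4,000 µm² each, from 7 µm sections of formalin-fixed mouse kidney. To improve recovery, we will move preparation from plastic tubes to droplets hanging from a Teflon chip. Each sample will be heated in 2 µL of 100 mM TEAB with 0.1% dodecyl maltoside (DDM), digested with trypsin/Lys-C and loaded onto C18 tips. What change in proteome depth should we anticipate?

Review: This plan applies two solutions to one problem, changing the surface while keeping the chemistry that compensated for the old one. Their benefits need not add up. If the first removes most of the loss, the second contributes mainly its own disadvantages.

The chip probably eliminates much of the adsorption that DDM counters in tubes. With fixed breast tumour in hanging droplets, identifications can be greatest without DDM and drop as more is used. The explanation is not known, the evidence is thin, and other laboratories report mixed outcomes. For small kidney samples it is therefore only a suspicion. Still, your gain could be smaller than the chip allows, and you might reject the device because of its buffer.

Please promise no figure yet, and make the starting condition 13 µL of detergent-free 25 mM TEAB. Dilute buffer tends to suit this format, and the larger drop can tolerate the roughly 1 µL lost during processing. Add a pilot comparing that solution with the same one containing 0.02% or 0.1% DDM, using at least five size-matched glomeruli each and independent searches. If the penalty carries over, totals should be highest at zero. If podocyte membrane proteins are a priority, count them separately before settling the recipe.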